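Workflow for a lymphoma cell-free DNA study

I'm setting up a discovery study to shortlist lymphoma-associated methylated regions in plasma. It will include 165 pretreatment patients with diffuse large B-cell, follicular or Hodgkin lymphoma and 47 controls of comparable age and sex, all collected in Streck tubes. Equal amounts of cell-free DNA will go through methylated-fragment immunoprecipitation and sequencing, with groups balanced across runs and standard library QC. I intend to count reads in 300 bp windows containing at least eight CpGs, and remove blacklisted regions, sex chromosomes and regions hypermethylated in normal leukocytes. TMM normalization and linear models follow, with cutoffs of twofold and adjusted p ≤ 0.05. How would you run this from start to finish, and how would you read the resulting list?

Immunoprecipitation measures methylation through enrichment, so counts also vary with CpG density and pull-down efficiency. Could that manufacture your list? It would have to favour patients consistently. Each window has the same CpG density in both groups, tubes and inputs match, and runs are balanced. Random noise across 212 samples is handled by the model and adjusted p-values, so the design is sound for discovery.

Double-spin the plasma, extract DNA, ligate adapters, immunoprecipitate, amplify and sequence. After QC, align, deduplicate, count and apply your window filters, dropping very low counts. Use TMM and limma-voom with group, run, age and sex in the model. Compare all lymphomas with controls, then each subtype, apply your cutoffs and merge adjacent hits.

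Read the hypermethylated regions as lymphoma-associated plasma candidates, with roughly 5% or fewer of significant windows expected to be chance findings. Fold changes reflect both methylation and the amount of tumour DNA shed, so expect variation between patients. Rank regions by effect size, low control background and the proportion of patients positive, and take the best forward.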